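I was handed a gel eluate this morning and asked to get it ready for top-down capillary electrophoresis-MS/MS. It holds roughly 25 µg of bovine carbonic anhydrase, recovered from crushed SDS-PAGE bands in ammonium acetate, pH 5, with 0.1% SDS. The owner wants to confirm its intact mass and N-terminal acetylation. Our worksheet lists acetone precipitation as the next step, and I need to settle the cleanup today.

The SDS has to go because it suppresses electrospray. Is there any reason to depart from the worksheet? I would do so for histones eluted into basic SDS buffer. With those, acetone can leave H1 undetectable and add peaks at +98 Da intervals, even on ice. The extra peaks probably come from base-driven condensation of acetone, and I would precipitate such a sample with about 25% trichloroacetic acid.

This tube is at pH 5, so the basic conditions behind that chemistry are absent. It also holds a single non-histone protein, which leaves me no balance of linker and core histones to preserve. Acetone is a sensible choice.

I will add four volumes of acetone chilled to −20 °C, hold the tube at that temperature for an hour, and spin at 15,000 × g for 10 minutes. Then I will rinse the pellet with cold acetone, air-dry it briefly, and dissolve it in our normal sample buffer. After that I can measure the mass and check the N-terminal fragments as requested.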